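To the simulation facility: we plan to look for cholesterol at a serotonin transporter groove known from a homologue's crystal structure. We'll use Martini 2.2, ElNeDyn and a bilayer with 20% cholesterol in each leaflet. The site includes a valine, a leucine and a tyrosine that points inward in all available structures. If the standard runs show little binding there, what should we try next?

Most people would suspect too little cholesterol, but 20% is ample. Consider instead that you are measuring a fit to a surface while securing only what lies beneath it. Unsecured pieces can move and remodel that surface without disturbing any test of the overall fold.

ElNeDyn secures the backbone, so your tyrosine can rotate into the bilayer while the RMSD looks fine. An obstructed groove should bind less, and you might dismiss a conserved site.

Before buying more computer time, compare the groove's side chains with the atomistic structure, using each one's distance from outer bead to protein core. If the tyrosine stays exposed to lipid, and atomistic runs keep it buried, restart with it inward. Hold that internal distance at the reference value through equilibration and all of production. Tune the spring to reproduce the orientation, never to obtain the occupancy you hoped for, and leave well-behaved residues alone.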